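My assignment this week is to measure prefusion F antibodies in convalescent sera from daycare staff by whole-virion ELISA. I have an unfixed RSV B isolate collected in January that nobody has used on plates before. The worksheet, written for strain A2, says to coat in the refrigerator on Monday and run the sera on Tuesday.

I will move the coating to a controlled 20 °C, allow one to two hours in PBS, and use the plates immediately. Many clinical isolates tolerate refrigeration poorly, whatever works for A2. A day at 4 °C can remove much of the prefusion signal while sparing total F, which would probably make my antibody readings too low. Prefusion F fades at 20 °C too, hence the short coat.

These conditions are starting points, and evidence for plate-bound virus is lacking. I will therefore check both temperatures at baseline, my planned duration, 12 hours and 24 hours, counting any cold purification time. Triplicate AM22 wells will give the prefusion signal P, and matching palivizumab wells the total signal T, both minus background. Relative retention is P/(P + T) divided by the same index at baseline.

I will adopt whichever condition retains most with adequate T, and keep both antibodies on every plate. Monday coating comes back only if retention stays near baseline for that entire interval.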